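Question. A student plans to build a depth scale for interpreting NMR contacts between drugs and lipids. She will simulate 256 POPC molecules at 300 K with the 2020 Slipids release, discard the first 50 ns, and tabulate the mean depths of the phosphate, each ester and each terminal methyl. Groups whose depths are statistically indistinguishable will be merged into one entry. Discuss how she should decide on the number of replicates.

Model answer. Replicates reduce random error, but all of them share one force field, and this one has been revised in a region adjoining several of the groups to be measured. A revision that improves one segment can alter the angles at which others extend from it. The resulting error is systematic, so independent runs will agree on it.

The revised segment here is the headgroup and glycerol, and the chains extending from it carry four of the five markers. On structural grounds, the sn-1 ester should lie deeper than the sn-2 ester. With that offset lost, her rule would merge distinct markers, and she might take agreement among replicates as proof that they are equivalent.

The 2020 release does lose the offset in POPC, along with the deeper sn-1 chain end. It also roughly quadruples the sn-1 order error and makes the paired C2 and C3 hydrogens differ spuriously, all at an unchanged area per lipid. The backbone refit is probably responsible.

She should therefore settle the parameters before the replicate count. Because the evidence is sparse, she should run pilots of the original and the update with identical settings. For each, she should compute the order error against NMR chain by chain, inspect C2 and C3 for splitting above 0.02, and test whether the sn-1 ester is deeper by more than the block-averaged uncertainty. These checks favor the original. If her pilots agree, she should use its block-to-block scatter to choose enough replicates to resolve the smallest spacing she needs.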